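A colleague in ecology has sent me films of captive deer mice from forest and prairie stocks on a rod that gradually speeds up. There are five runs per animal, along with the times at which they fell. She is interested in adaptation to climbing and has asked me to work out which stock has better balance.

An animal earns its seconds by stepping and, sometimes, by hugging the rod as it spins. Fall times could therefore make tenacious clingers look like good balancers, while cutting off at the first spin would discard a real difference in tenacity.

From each film I'll take the first complete passive turn, the number of turns and the finishing time. Everything before that turn counts as walking, as does a whole run without turns. Subtraction gives the remainder. If the stocks separate during walking, balance is plausible. If they separate afterward and in turn counts, I'll investigate grip and motivation.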